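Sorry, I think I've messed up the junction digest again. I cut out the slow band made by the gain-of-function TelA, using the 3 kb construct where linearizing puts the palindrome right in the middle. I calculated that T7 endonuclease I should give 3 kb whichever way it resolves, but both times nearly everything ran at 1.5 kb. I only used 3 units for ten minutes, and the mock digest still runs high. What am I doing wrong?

Probably nothing. Your calculation is right for cleavage of two strands, but T7 endonuclease I cuts palindromic junctions from hyperactive TelA mainly into single arms, as if all four strands were cut, even in a short digest like yours. Your four arms are each 1.5 kb, so this fits a real junction. The mock shows that your purification is fine and that these aren't ordinary telomere resolution products.

The junction's symmetry may be responsible, but the cause is uncertain. Excess enzyme could contribute, since it also cuts opposite nicks and your band may contain only nanograms.

To check, split one prep between 0, 0.01, 0.03, 0.1, 0.3 and 1 unit, freshly diluted in reaction buffer, for five minutes at 37 °C. Stop with 20 mM EDTA and 0.2% SDS, since ice is unreliable, and stain with SYBR Gold. Look for 3 kb while some slow band remains, though it may never dominate. Treat the same amount of plain linearized plasmid alongside, including your original conditions, to check whether the palindrome itself gets cut.

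If that control stays intact, going straight to 1.5 kb even in partial digests is still consistent with a junction. A more selective resolvase, such as RuvC or GEN1, would provide a cross-check.

It is also worth linearizing off-centre, say into 0.8 and 2.2 kb arms. Expect mainly those two sizes, but any products of 1.6 and 4.4 kb would show that two molecules were joined, which your symmetrical digest hides. Don't count on making the palindrome's central sequence asymmetric, as that does not reliably restore two-arm products.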